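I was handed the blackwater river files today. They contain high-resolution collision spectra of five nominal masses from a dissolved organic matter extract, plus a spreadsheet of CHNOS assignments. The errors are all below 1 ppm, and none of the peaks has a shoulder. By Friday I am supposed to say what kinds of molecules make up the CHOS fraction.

Is that fraction really all CHOS? An unresolved ion carrying phosphorus, chlorine or fluorine need not leave a shoulder. If I keep only losses the spreadsheet allows, I can never catch one. So I'll recalibrate, take every measured precursor-to-fragment difference, unassigned fragments included, and search reference losses covering those elements too, within 0.2 mDa. I'll read the contradictions before filtering. Any that recur above decoy levels mean flagging and reassigning that peak with more elements. They won't be proof, so I'll also check ³⁷Cl and request a higher-resolution scan.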